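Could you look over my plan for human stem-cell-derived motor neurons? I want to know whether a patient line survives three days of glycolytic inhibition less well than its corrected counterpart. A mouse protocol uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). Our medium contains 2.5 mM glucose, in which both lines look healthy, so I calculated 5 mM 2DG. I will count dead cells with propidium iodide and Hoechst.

Your conversion keeps the ratio, but it may give a harsher treatment. Competition depends on ratio alone only near saturation, and glucose transporters half-saturate in the millimolar range. Quartering both sugars may therefore leave too little glucose flux for survival, even though 2.5 mM suffices without inhibitor. That explanation is untested, and the toxicity trend rests on limited mouse work, so establish conditions in your corrected line first.

1. Prepare glucose/2DG at 10/20, 5/10 and 2.5/5 mM.
2. Alongside each, run the same glucose alone and with mannitol replacing 2DG. Keep density and volume constant.
3. At three days, divide propidium iodide-positive nuclei by Hoechst-positive nuclei. Compare each mixture with its mannitol partner across independent differentiations.
4. Choose one without excess death and follow it to day four. If all of them kill, raise glucose.
5. Check that this exact mixture lowers NADH/NAD+ after about two hours.

Then compare the lines. Otherwise, a mixture that kills both could hide the difference you are seeking.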